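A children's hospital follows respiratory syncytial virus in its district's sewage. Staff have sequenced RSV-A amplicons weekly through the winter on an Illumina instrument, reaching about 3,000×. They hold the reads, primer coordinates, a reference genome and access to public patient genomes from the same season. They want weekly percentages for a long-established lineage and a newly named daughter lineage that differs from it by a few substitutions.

**1. Why might fitting one barcode per lineage mislead them?**

Circulating viruses differ from their lineage's root and may share a neighbor's mutations. The fit explains these by misassigning abundance or inventing minor lineages. Deeper sequencing and bootstrapping retain the faulty references, so a wrong answer can look precise. Staff should fit individual haplotypes, then add them up.

**2. How is that done?**

WEPP automates the procedure.

- Supply a complete, lineage-labeled mutation-annotated tree for the season, with inferred ancestors.
- Mask bases under Phred 20 and alleles under 0.5%. Group haplotypes that differ only at uncovered positions.
- Place reads by parsimony, with weight 1/[(1 + mismatches) × number of equally good placements].
- Score nodes as summed read weight times the square root of the genome fraction those reads cover. Take the best, subtract its reads from other scores, and repeat for up to 300 nodes.
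- Expand to about 5,000 candidates by adding neighbors. Fit proportions by minimizing depth-weighted absolute allele frequency errors.
- Merge haplotypes under 0.5% into their nearest candidate, rarest first, and refit. Dropping them all at once could erase a real cluster.
- Add neighbors within two mutations of survivors. Refit and prune until stable, for at most ten rounds.
- Sum into nonoverlapping lineage groups, counting aliased descendants.

**3. What should they check before reporting?**

Pool groups that share indistinguishable haplotypes. Flag alleles with a weighted residual over two standard deviations from the mean, depth above 60% of average, and error exceeding half the observed frequency. These suggest missing variants, poor selection or artifacts.

Aim for a median Phred score of at least 38 and over 25× per haplotype, or roughly 2,500× for one at 1%. Compare with patient proportions, allowing about a week's lag. Evidence is limited and a sparse RSV tree may reduce the benefit, so test simulated mixtures of real genomes.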